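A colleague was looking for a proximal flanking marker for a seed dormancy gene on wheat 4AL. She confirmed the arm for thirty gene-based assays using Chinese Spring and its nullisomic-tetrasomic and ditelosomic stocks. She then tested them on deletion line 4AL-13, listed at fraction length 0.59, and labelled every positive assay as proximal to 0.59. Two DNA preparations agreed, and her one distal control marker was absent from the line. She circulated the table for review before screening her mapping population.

Run the positive assays across the 4AL lines with more distal breaks before using any as a flank. Two extra lines, one broken just beyond 0.59, are the minimum, and this gene justifies the whole series. Keep the proximal label only where 4AL-13 and all the less deleted lines amplify.

Although described as terminal, 4AL-13 retains a segment from near the end of the arm. Most of the table may be right, but any marker on that segment has been put far too close to the centromere. Both DNA preparations contain the segment, and a single distal control will usually fall outside it. Adding only a larger deletion would not expose it either.

Where 4AL-13 is positive and longer arms are negative, take the position from the other lines. Retest solitary cases and give a shared pattern its own bin. Let the scores determine the order of the lines too, because closely spaced published breakpoints may be reversed.

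Lastly, check candidates against the assembly. Matches to 7AS and 7DS are a warning, since distal 4AL carries material from 7BS.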